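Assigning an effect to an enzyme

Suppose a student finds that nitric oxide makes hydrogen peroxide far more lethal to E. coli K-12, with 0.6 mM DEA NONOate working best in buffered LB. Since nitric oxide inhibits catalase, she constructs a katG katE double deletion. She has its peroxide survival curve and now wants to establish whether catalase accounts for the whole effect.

The customary move is to reduce only the peroxide, which invites a false negative. Nitric oxide also sensitizes by stopping respiration, an effect complete near 0.03 mM donor. Larger doses help in wild type by inhibiting catalase, but in the mutant they mainly add protection.

She should therefore cut the donor tenfold, pairing 0.06 mM with 0.5 mM H2O2, and then vary both, since these values depend on strain and medium. If the surviving fraction with both agents is below the product of their separate surviving fractions, another pathway remains.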